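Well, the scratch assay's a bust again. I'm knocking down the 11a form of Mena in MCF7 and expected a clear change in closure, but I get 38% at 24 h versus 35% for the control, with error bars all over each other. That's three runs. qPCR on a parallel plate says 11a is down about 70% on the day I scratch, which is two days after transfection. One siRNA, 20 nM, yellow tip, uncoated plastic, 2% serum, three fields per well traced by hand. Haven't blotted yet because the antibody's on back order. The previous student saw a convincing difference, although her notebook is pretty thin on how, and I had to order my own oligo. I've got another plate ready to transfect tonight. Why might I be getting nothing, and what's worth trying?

Most likely the assay is too noisy to show the effect, since MCF7 close slowly and hand scratches vary a lot. I'd transfect tonight, adding wells for lysate, and tackle these in order.

- Improve the assay by replating onto collagen I or fibronectin at about 10 µg/mL, using gap inserts if available. Image six marked positions per well at 0, 24 and 48 hours in triplicate wells, and measure area covered automatically in ImageJ. Include 10% serum as a positive control, with mitomycin C across conditions if proliferation interferes.
- The protein may outlast the mRNA, so compare scratching at 48 and 72 hours after transfection. Freeze lysates at both times for when the antibody arrives.
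- Your oligo may behave differently from hers. Find her sequence in the order records, add a second siRNA, and measure Mena transcripts lacking 11a with each. Untargeted isoforms can rise or fall depending on the siRNA, so yours may shift the isoform balance less than hers did.
- The effect may need a stimulus, because 11a dampens responses to growth factors. Try overnight starvation followed by EGF at about 25 ng/mL.

If the positive control doesn't separate from baseline, the assay needs more work. If it does, and two siRNAs deplete the protein without changing closure, move to single-cell tracking or transwells, as 11a may matter little for sheet migration in your cells.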